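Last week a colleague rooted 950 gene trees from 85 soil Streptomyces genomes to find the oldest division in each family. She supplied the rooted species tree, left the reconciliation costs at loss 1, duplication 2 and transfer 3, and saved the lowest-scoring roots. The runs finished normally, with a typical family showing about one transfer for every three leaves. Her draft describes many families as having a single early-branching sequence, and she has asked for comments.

Those lone early branches may be artifacts, because this much transfer pushes parsimony roots toward the tips. Reroot by minimal ancestor deviation, which uses branch lengths to put each leaf pair's ancestor as near halfway between them as possible. It tolerates transfer and tree error, although uneven rates hurt it. Recount transfers, and keep those roots above roughly 0.05 transfers per leaf, or 0.1 for nearly flawless trees. For the remainder, use reconciliation with costs of 1/2/5. Dearer transfers improve rooting even when transfer is frequent, but cannot rescue her typical family.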